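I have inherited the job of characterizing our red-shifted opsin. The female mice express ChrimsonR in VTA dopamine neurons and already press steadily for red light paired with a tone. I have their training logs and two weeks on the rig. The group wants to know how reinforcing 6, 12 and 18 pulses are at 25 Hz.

My first instinct is to reuse the training program, but it re-arms instantly. I could end up measuring how fast a mouse moves three times over. I need to see which trains carry pressing across a pause, so I will begin with a 1 s lockout counted from light offset.

The tone must go, since it could maintain pressing alone. Each session gets one pulse count and five 10-minute blocks: 0, 1, 3, 10, then 0 s to check fatigue. I will log presses during light and lockout separately, square-root the counts from minutes five to ten, and test pulse count by lockout within mice. Trains earned would be less sensitive because my schedule caps them.

Can I trust 1 s with another opsin, in females? Only after piloting. Labs already differ, with 3 s enough to suppress some mice and 20 s workable for rats. Uniformly high rates will mean waiting longer, and uniformly low ones shorter.

I will try random ratios of 5–10 as well, remembering that ratios can wipe out pressing and that their success in rats concerns frequency.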